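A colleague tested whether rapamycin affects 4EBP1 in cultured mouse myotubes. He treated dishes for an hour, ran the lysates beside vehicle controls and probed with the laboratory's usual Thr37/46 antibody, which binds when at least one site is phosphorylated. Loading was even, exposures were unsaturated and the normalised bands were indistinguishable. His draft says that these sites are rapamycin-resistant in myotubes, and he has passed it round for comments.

The blot is tidy, but the claim outruns it. This antibody adds together singly and doubly phosphorylated 4EBP1, and inhibition can increase the former while depleting the latter.

He should digest both sets of lysates, add matched amounts of heavy peptide standards for each form, and pull down with that same antibody. Mass spectrometry will then give separate endogenous/standard ratios. Dividing treated by control, and adjusting for total 4EBP1, yields one fold change per form. Resistance is a fair description only if both hold steady.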